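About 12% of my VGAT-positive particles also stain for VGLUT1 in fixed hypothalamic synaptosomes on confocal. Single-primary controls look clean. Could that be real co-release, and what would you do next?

It could be, but my first bet is separate excitatory and inhibitory terminals stuck together, which confocal easily merges. Formaldehyde clumps suspended synaptosomes, and pelleting and delays aggregate even unfixed ones. VGLUT1 and VGAT do coexist in some cortical and hippocampal terminals, but 12% is surprising in hypothalamus, where VGLUT2 dominates. Single-primary controls address bleed-through and secondary cross-reactivity, but can't detect doublets.

Start with your existing images. Rotate one channel by 90 degrees to estimate chance overlap, then measure the distance between the two channels' centers in each double-positive particle. Doublets tend to be larger, elongated and offset by a few hundred nanometers. True coexpression should resemble one primary detected with two differently colored secondaries.

Next, plate a fresh prep with minimal pelleting and delay, at your usual density and at one fifth of it. To limit clumping, attach before fixation, or replace formaldehyde with the crosslinker EGS (2 to 2.5 mM in PBS for 10 minutes, then 50 mM glycine), checking that both antibodies still work. Chance overlap falls with dilution, although pairs that are already stuck together won't. So also mix separately dyed aliquots before processing, and count particles carrying both dyes as a minimum estimate of aggregation. Then use STED or expansion with synaptophysin to ask whether both transporters occupy one vesicle cluster, and confirm with an independent, knockout-validated VGLUT1 antibody.

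If a population survives, confirm it in sections and call it coexpression. Showing co-release takes physiology, usually optogenetic stimulation of VGAT-Cre axons, with monosynaptic glutamate and GABA currents isolated in TTX and 4-AP.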